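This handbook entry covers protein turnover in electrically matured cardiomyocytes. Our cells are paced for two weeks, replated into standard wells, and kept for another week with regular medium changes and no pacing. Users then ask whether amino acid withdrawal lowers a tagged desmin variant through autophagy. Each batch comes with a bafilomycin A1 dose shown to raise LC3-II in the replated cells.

1. Use the supplied dose. Electrical stimulation during bafilomycin exposure can erase evidence of the block and calls for separate validation, but here pacing ends a week before dosing, so no paced control is needed.
2. Treat fed and starved wells with drug or vehicle, so that each condition has its own baseline.
3. Harvest together to match exposure times, and blot desmin, LC3-II and a loading control.
4. Interpret normally. With LC3-II accumulating as expected, rescue of desmin supports lysosomal clearance, while undiminished loss suggests another explanation.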